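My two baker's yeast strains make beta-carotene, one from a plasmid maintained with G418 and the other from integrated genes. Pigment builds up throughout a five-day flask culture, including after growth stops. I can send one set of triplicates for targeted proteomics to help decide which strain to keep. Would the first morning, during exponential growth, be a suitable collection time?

Collect as each strain enters stationary phase, using pilot growth curves to find the final plateau. Enzyme levels that match on the first morning may separate later, and G418 does not guarantee sustained plasmid expression. That separation could determine which strain makes more pigment. Match pH and, where possible, antibiotic exposure, then compare enzyme per microgram of soluble protein. If you can add an early sample, a late-to-early ratio clearly below one reveals fading. This advice extrapolates from limited bacterial evidence, so let final carotene titers decide any conflict.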